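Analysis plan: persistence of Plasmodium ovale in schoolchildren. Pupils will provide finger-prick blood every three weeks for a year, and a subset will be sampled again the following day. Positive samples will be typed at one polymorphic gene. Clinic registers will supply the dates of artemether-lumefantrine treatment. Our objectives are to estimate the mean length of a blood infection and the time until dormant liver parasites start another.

Interpretation. Both quantities will be presented as probable lower bounds unless simulation shows that long durations can be recovered. A relapse may match its predecessor's allele, allowing a model to divide one sustained infection into short episodes with quick relapses between them. An ordinary posterior summary would conceal this directional error, even with informative priors. The evidence comes from one family of vivax models, so its extension to ovale requires checking.

Estimation. We will sample infection and clearance times by MCMC, together with acquisition, detection, relapse and liver-clearance parameters, allowing for treatment and prophylaxis. Durations will be Weibull with mean d, shape k and scale d/Γ(1+1/k). Next-day samples will inform the detection prior.

Validation. Synthetic cohorts following our visit calendar will use one, two, three and five times the fitted mean, crossed with several shapes, detectabilities and relapse rates. Each will be refitted under the original priors. We will list all generating durations that produce estimates resembling ours, including those beyond the credible interval. Secondary analyses will omit relapses and, separately, alternate visits.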